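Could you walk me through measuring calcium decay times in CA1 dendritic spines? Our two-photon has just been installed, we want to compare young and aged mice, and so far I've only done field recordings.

I'd fill CA1 pyramidal cells through a patch pipette, evoke single backpropagating action potentials, and line-scan their spines. Whole-cell recording will be your main hurdle, so learn on young mice first.

Cut 300 µm slices, using NMDG protective recovery for both ages because it helps older tissue. Fill 3 to 5 MΩ pipettes with potassium gluconate internal containing 200 µM Fluo-5F and 30 µM Alexa 594, without EGTA. Record at 32 to 34 °C, wait 20 to 30 minutes for equilibration, and keep series resistance below about 25 MΩ.

Tune to 810 nm and find spines in the red channel, on obliques a consistent 50 to 150 µm from the soma. Scan across spine and shaft at 500 Hz or faster, collecting 100 ms of baseline and about a second after a spike evoked with 1 to 2 nA for 2 ms. Average 10 to 20 trials, 15 seconds apart. Rising resting green signal or beading means you should move on and reduce power.

Subtract background, divide the green change by red, and fit an exponential to the decay. Compare ages blind, nesting spines within cells within mice, with about six mice per group as a starting plan.

The main trap is that the dye buffers calcium, stretching a native decay of roughly 15 ms to many tens of milliseconds or more. Match concentration, loading time and temperature carefully. To estimate native decay, use several dye concentrations and extrapolate to zero added buffer. If your question is synaptic, use local stimulation or glutamate uncaging instead, though decay then also reflects NMDA receptor kinetics.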